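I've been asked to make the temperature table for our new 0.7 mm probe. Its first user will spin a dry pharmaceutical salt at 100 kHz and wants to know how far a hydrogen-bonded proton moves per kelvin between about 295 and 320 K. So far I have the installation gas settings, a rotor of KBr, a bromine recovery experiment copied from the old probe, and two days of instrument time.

I should read KBr by both relaxation and shift, then let methanol settle the scale. The recovery experiment alone is tempting, but T1 moves only about 0.5% per kelvin here, so a 2% error costs 4 K. Its calibration also ends near 296 K. The two KBr readings can sit about 10 K apart, and T1 can stretch a span by half, which would take a third off our user's slope. Agreement with the controller won't reassure me, because the sample's offset can change with the setting.

First I'll record a reference ⁷⁹Br shift under slow spinning at a known temperature. Then I'll go to 100 kHz with the user's gas flows and equilibrate at four set points. At each, the drift-corrected shift in ppm gives T = T_ref − (δ − δ_ref)/0.025. I'll also measure T1 in seconds and solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, keeping everything in kelvin.

The independent reading matters most, so it gets the second day. A dry salt offers no water line to read against DSS, so I'll repeat the settings with neat methanol in a sealed rotor. Its hydroxyl–methyl separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² from about 180 to 330 K, and field drift cancels.

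I'll compare absolute values and spans separately. If another method supports methanol's span within 1–2 K, methanol goes in the table, with the discrepancies listed and no outlier averaged in. If no pair agrees, the user should fit on every scale and quote the range.

Reports from other labs are mixed, so only this check will tell me whether our probe has the problem. I'll also note on the table that separate standards miss radiofrequency heating specific to the salt.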